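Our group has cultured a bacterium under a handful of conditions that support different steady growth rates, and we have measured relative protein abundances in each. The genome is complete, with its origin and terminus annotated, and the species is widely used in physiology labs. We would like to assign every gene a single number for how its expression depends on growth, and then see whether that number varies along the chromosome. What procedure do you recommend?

What stands out is that all your measurements come from one laboratory, although others have probably measured the same species. A slope fitted to your cultures reflects your errors and your chosen conditions. It is common for a third to a half of genes to have conflicting signs across studies, and one study can miss a chromosome-wide gradient or show it backward.

Spend most of your effort on widening the evidence. Take every wild-type, steady-state dataset, batch or continuous, whose growth rates differ by a factor of two or more. Ribosome profiling counts if synthesis is a reasonable stand-in. You want dozens of conditions overall.

Make the tables comparable by using one reference annotation and expressing everything as copy fractions. Where mass fractions are given, divide by molecular weight and rescale to a total of one. Within a dataset, require detection in at least half the conditions, and add a pseudocount about as large as the smallest fraction detected. Check whether treating zeros as missing changes the fits.

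Give each dataset its own regression of ln(fraction) on growth rate, with no fewer than three conditions per gene. This keeps baseline differences between laboratories from looking like growth responses. Assign each slope k the weight w = 1/SE², where SE is its standard error. A gene's number is Σwk/Σw, provided it appears in most datasets. Look out for small datasets that earn huge weights by chance. These rules are workable conventions and have not been shown to be optimal.

Correlate the numbers with distance from the origin, and present each dataset's trend and the sign agreement alongside. Then repeat the whole calculation on about 100 random samples of conditions at each of several sizes. If a plot of correlation against size is still moving away from zero at the end, noise probably continues to weaken your estimate. Bear in mind that these numbers average over environments and will blur regulation specific to any one of them.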